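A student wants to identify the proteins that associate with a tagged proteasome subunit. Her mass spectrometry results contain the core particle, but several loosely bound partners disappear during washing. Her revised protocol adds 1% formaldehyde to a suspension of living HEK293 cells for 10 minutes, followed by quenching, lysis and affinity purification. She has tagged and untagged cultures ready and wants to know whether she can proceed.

**Question 1. When does 1% formaldehyde give a misleading picture of a protein complex?**

The danger arises when it is added to purified protein in solution. Freely diffusing molecules can become joined into aggregates, and ordered assemblies can lose their structure, within 10 minutes. Apparent size and mass then come out too high. Such samples call for an NHS ester such as BS³, starting near 1 mM, or for 0.1% formaldehyde limited to about 20 minutes.

**Question 2. Does that concern change her protocol?**

It does not, because her formaldehyde goes onto living cells and is quenched before lysis. The proteasomes are purified only after the reaction has ended. Cells tolerate this routine dose, probably because crowding restrains their proteins, and the limits for purified samples do not apply to them. Formaldehyde also crosses membranes readily. BS³ is charged and would not reach her target, while a tenfold cut in formaldehyde could lose the weak partners she wants. She should proceed as planned.

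**Question 3. How should she carry out and interpret the experiment?**

She should wash the cells in phosphate-buffered saline and resuspend them in the same buffer containing 1% formaldehyde. After 10 minutes of gentle mixing at room temperature, she adds glycine to 125 mM, waits 5 minutes and washes twice with cold buffer. She then lyses the cells, clears the lysate, captures the tagged subunit and washes the beads. Finally, she digests the bound proteins with trypsin and analyzes the peptides.

The untagged cells go through identical steps, with independent replicates of both cultures. Proteins reproducibly enriched with the tag are candidate partners, although enrichment alone does not show that they touch the tagged subunit directly.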